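A few bright calibration flashes, meant to silence inhibitory neurons, can leave a mouse's auditory cortex firing in abnormal bursts for good. Later trials then sample a damaged circuit, possibly hiding what those neurons normally do, however many trials are run. In general, an early exposure can disable the preparation on which every later measurement relies.

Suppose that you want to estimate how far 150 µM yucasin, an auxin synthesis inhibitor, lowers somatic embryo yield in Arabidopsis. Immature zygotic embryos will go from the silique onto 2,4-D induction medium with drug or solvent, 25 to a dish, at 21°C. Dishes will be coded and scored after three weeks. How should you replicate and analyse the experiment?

Here too, treatment arrives at the outset and the measurement assumes that the preparation withstood it, so any injury will recur in every replicate.

| Cortex | Embryo culture |
|---|---|
| Bright light during calibration | Yucasin at dissection |
| A working circuit | A living explant |
| Neurons may seem unimportant | Synthesis may seem indispensable |

The errors run in opposite directions, and the remedies differ. Light is dimmed, whereas yucasin is delayed. Newly isolated embryos can all die on it, a little-documented effect with no known mechanism. Extra dishes could simply give you a very precise, meaningless zero.

Fix the schedule first. Give every explant one day on induction medium alone, then move it to yucasin or matched 0.1% DMSO. Repeat on at least three dissection dates, treating the dish as the unit and the date as a block. Analyse survival and embryo yield separately, and report any barren dish whose survival is unconfirmed as inconclusive.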